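An outcome that can be reached in two ways is a poor witness to the loss of either.

In plant immunity, a receptor stripped of its recognition domain may still capture a pathogen protein from leaf extracts, because other regions support the association. The band on the blot survives although recognition has gone, and specificity must be judged by immune activation.

In behavioural testing, a mouse unable to walk a thin beam may clasp it and shuffle over in the normal time. Its impairment emerges when the manner of crossing is recorded. In both fields, the solution is a readout more closely tied to the function in question.

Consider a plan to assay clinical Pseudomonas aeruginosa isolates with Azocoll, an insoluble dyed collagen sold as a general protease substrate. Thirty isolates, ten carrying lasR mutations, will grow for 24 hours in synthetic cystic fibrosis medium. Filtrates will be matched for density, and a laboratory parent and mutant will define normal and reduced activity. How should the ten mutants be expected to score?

A general substrate accepts cuts from many enzymes, so its digestion may continue when some are withdrawn. Released dye is the counterpart of the band or the crossing time, and LasR-regulated proteolysis that of recognition or walking. Other proteases could offer the second way, though this is unproven. Some mutants might therefore score as normal, weakening the apparent link between genotype and phenotype.

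For Azocoll this is a suspicion. For the related substrate hide powder azure, it is a known failure: clinical lasR mutants can appear intact even when a reference pair is clearly resolved. To settle the matter, compare Azocoll with casein and elastin on isogenic pairs from clinical backgrounds. A trustworthy substrate should show a fall wherever those two do.

Meanwhile, classify by casein and elastin. Measure clearing on skim milk agar from 30 µL of filtrate after 16 hours at 37°C. Shake another 100 µL with 10 mg of Elastin-Congo Red in 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, for 6–18 hours at 37°C, then centrifuge and read A495. Score isolates low in both as reduced, regardless of their collagen reading.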